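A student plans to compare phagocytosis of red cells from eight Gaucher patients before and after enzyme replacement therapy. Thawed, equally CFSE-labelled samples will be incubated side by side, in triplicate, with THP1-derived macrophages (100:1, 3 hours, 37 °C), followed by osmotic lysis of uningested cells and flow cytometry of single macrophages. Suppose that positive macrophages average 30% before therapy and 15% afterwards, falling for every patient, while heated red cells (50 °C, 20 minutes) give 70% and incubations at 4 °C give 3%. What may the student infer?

I start with the lysis step, which was designed around ordinary red cells. It relies on their bursting in hypotonic fluid while macrophages survive, and on the dye then leaving with the haemoglobin. Do these cells qualify? Gaucher red cells have altered lipids and shapes, so some might resist lysis and remain stuck outside. But a modest shift in fragility matters little under a strong shock, and thawed cells tend to be more fragile. Any adherent ghosts should be comparatively dim. To explain the result, surface cells would have to account for 15 percentage points, yet the cold control gives only 3%. Cold also weakens adhesion somewhat, but I doubt it conceals that much.

I also wonder about storage, since the pretreatment samples have presumably been frozen longer. With proper cryopreservation, damage comes mainly from freezing and thawing, which both sets undergo, so a consistent twofold effect seems unlikely. The 70% with heated cells shows that the assay has room to register differences.

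I think the student may infer that these patients' red cells are less readily engulfed after therapy, with about half as many macrophages taking them up. This supports a treatment-associated change in the red cells themselves, though it does not identify that change or show a return to healthy levels.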